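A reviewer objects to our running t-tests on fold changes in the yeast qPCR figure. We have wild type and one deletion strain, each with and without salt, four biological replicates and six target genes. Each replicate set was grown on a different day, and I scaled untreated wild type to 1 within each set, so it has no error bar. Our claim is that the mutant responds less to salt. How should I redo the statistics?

Redo the analysis on ΔCt values and test the genotype by salt interaction, which asks directly whether the mutant responds less. The reviewer has a point, since fold changes are skewed and your scaling leaves the control with no variance.

- Average the technical replicates, then calculate reference Ct minus target Ct for every sample, so that higher means more expression. Don't rescale to wild type.

- For each gene, fit an ANOVA with genotype, salt, their interaction and day as a block. In R, that is lm(expression ~ genotype * salt + day), with day as a factor. This handles the daily variation that your scaling was removing.

- Adjust the six interaction p-values by Holm's method, and report each estimate with its 95% confidence interval. With untreated wild type as the reference, an interaction of -1 means that the mutant's fold induction is half the wild type's.

A simpler alternative is to calculate each strain's log2 salt response within each day and compare the four pairs by paired t-test. It estimates the same effect, though with only three degrees of freedom.

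For the figure, plot all four replicates on a log2 scale relative to the overall untreated wild-type mean, which restores that group's error bar. Check the baselines before wording your claim, as a mutant that starts high can show less induction while reaching the same final level.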